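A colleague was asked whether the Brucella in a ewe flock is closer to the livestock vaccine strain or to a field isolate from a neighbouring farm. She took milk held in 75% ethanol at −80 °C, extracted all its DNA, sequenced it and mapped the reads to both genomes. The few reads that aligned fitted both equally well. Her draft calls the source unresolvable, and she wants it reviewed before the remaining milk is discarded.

Keep the milk. The tie probably reflects too few bacterial reads among the sheep DNA. Placing Brucella near a strain takes about 4,000 reads, and host depletion is the best first route to them. It can work despite ethanol preservation, even though one might fear that the nuclease would reach the bacterial DNA.

She should centrifuge 4 mL of mixed sample at 16,000 × g, discard all the supernatant, and resuspend in 200 µL of PBS. HostZERO depletion comes next, followed by 3 minutes of bead beating at 50 Hz in a precooled mill.

Because the evidence for preserved milk is narrow, she should first compare treated and untreated halves, with kit blanks, unspiked milk and milk spiked before preservation. If Kraken2 hits confirmed by BLAST become more frequent and clearly exceed background, she can divide 4,000 by their rate per million to get the required depth in millions.

She should then remap, including other plausible genomes, and favour the one with the fewest SNPs per covered base. That identifies a strain or close relative, but does not alone prove transmission.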